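Caveolae, membrane pits about 100 nm across, often sit right beside pits coated with clathrin. Even a super-resolution microscope can assign a protein on the clathrin rim to the caveola next door. Labelling clathrin reveals whether the association survives away from these neighbours.

In cultured epithelia, the confusion is vertical. Stray cells on top of the sheet take up a reporter, and flattened images credit it to the sheet, whereas side views expose them. Both measurements turn nearness into membership.

Exercise.

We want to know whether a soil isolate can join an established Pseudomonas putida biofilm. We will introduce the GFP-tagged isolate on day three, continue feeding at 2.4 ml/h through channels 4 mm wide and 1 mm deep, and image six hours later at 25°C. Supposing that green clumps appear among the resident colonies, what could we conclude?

Solution. Joining is being inferred from overlap, which neighbours produce as readily as members. The green cells correspond to the clathrin protein or the epithelial strays. With only about 1 mPa of shear, they may simply have lodged among the colonies, so recruitment could be overstated or wholly illusory. We could report only aggregates whose attachment is untested.

Extra colours and side views will not settle this case, because a resting cell can touch the colony just as an attached one does. Flush before the final images. Select a faster flow on spare resident biofilms, strong enough to clear drifting cells without ripping colonies, and apply it equally to every channel with medium at 25°C. Divide green biomass afterwards by that beforehand in the same fields, then check membrane damage with propidium iodide. Clumps that leave were loosely associated, while viable ones that stay support recruitment.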